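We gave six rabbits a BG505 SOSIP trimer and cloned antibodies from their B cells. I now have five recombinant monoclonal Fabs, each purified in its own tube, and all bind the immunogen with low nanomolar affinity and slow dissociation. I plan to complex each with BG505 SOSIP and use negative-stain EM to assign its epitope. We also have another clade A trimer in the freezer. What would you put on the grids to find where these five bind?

Use BG505 SOSIP, as you planned. A second trimer matters when you are listing the specificities in polyclonal serum, where a minor response can go unseen on the immunogen among more abundant antibodies. Each of your tubes contains a single Fab already known to bind that trimer tightly, so there is no hidden specificity for another probe to uncover.

Incubate each Fab separately with the trimer, at a molar excess over its three protomers. Remove free Fab by size exclusion if it crowds the background, then stain and image. Include an unliganded trimer grid as a reference. Check the two-dimensional classes for intact trimers with attached Fab, reconstruct each complex, and dock a known Env structure to assign the footprint. Note any Fab that makes the trimer fall apart, and try a shorter incubation for that one.

Negative stain will give you the epitope region and approach angle. Confirm important assignments by competition with known antibodies or by binding to epitope mutants. The other trimer can stay frozen unless you later want to test cross-reactivity.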